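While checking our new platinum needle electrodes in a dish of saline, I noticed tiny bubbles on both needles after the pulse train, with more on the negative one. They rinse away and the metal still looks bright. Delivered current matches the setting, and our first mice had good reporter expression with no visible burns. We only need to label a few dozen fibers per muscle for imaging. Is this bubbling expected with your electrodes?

Yes, a little bubbling is normal for platinum electrodes pulsed in saline. It comes from electrolysis, which makes hydrogen at the negative needle and a smaller visible amount of oxygen and chlorine at the positive one. With bright metal, the correct current and good expression without burns, I'd keep your settings.

A little routine care is enough:

- Rinse the needles in distilled water after use, wipe with 70% ethanol and store them dry.
- Wipe off tissue residue between muscles, since it raises resistance.
- Discard the test saline, because pulsing leaves a little hypochlorite in it.

Look into it again only if you see sparking, pitted metal, burns along the needle tracks or current falling short of the setting.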